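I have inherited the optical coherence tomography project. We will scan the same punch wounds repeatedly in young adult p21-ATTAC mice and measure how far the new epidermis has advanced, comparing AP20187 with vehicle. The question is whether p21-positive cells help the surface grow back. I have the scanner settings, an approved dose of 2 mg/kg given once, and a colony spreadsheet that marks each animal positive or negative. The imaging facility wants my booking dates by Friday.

Most people would take any positive mice, wait several days for senescent cells to accumulate, and then inject and scan. I could easily get matching curves that way, however good the optics are.

My first concern is what "positive" means. One transgene copy probably makes too little caspase for this single dose, so I want homozygotes in both arms. I will retype the breeders with a PCR that distinguishes the inserted from the empty locus. If they are all heterozygous, 16 homozygotes will take about 64 pups, and the booking must wait.

Then there is the clock. Wound-edge cells translate stored p21 mRNA from about 90 minutes after injury, and their contribution comes early. I will inject just before punching, scan at baseline and on days 1, 2 and 3, and include drug-treated wild types.

The scanner cannot show me whether the cells died. Since the evidence on copy number is thin and labs disagree, I will stain extra wounds for p21 protein at 24 hours, counting dermis and epidermis separately. Without depletion, matching scans settle nothing.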